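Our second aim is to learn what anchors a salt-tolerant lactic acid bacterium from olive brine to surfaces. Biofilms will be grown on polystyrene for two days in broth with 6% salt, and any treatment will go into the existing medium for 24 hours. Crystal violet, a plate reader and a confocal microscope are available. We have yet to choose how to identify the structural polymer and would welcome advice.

Review: The natural approach is to destroy each candidate and see how much stainable material survives. Its difficulty is that one intervention can change two quantities, the amount retained and the colour that each portion takes on. A gain in the second can conceal or outweigh a loss in the first.

With an organism like yours, proteinase K and periodate can produce broader, darker staining. The explanation may be a slackened layer that never lets go. Using only those two familiar reagents could leave you with no scaffold identified and an apparent growth effect.

I would include DNase I from the outset, alongside both. Extracellular DNA may be the framework even at two days, and salty spent broth need not stop DNase from reducing the stain, though your isolate needs its own test. Pair each reagent with its complete buffer and cell-free blanks, and photograph wells before extracting the dye. Take a decrease as support for that polymer's role. Follow any increase with confocal imaging, where equal or smaller biovolume would point to changed dye binding.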